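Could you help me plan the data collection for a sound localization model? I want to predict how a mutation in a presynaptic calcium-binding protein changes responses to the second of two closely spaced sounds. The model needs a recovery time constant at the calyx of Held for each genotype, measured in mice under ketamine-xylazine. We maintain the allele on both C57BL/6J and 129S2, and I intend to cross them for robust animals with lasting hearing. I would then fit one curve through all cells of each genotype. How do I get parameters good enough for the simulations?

Keep the experiment on pure C57BL/6J. You can only fit recovery if sound produces a measurable drop, and the cross you propose shows very little. Its neurons fire spontaneously about twice as fast or more, probably keeping the synapses depressed in silence. Your time constants would be poorly constrained, and every prediction would inherit that uncertainty.

1. Use littermates aged 30–60 days, when C57BL/6J hearing can still be normal. Verify it with auditory brainstem responses.
2. Record each neuron's firing in silence. Cells below 20 Hz are the most informative, so plan to record two to three times as many cells as you need in that class.
3. Present a 400 ms broadband burst at 80 dB SPL, followed by a second after gaps of 40–1280 ms, in 4 s sweeps.
4. Quantify the extracellular EPSP by its steepest rise, since the spike obscures its peak. Normalize both the first burst's last 50 ms and the second burst's onset to the pre-sound baseline.
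5. Plot depression against spontaneous rate and keep cells below and above 20 Hz separate. Check that the genotypes have similar spontaneous and evoked rates.
6. Fit the quiet cells with R(t) = 1 − (1 − R₀)exp(−t/τ), where t is the gap and R₀ is relative strength at the end of the first burst. Wild types should give an R₀ of roughly 0.6 and a τ near 200 ms.
7. Include spontaneous firing in the simulation. At steady state, expect R₀ ≈ (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), with f the fraction depleted per spike. Treating baseline as fully rested would underestimate f.
8. Resample by mouse to carry the fitting uncertainty into your predictions.

The strain advice rests on few animals, and its mechanism is inferred, so confirm clear depression in your first controls before expanding the colony.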